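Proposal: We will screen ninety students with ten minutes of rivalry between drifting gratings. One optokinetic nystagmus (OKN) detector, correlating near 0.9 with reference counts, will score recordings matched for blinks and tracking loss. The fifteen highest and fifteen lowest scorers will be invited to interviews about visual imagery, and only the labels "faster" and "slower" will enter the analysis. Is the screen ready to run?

Review: People are being compared through an error-prone event count, which raises the possibility of a squeezed scale. OKN tends to credit slow switchers with too many switches and fast ones with too few, probably because false alarms add a constant while misses subtract a proportion. Differences and ratios then come out too small.

That may well happen here, but the applicants use only the order of the scores. Multiplying everyone's rate by the same positive fraction and adding the same constant leaves that order intact. The same students would be invited with or without a correction, and they would carry the same labels. The screen can run as written.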